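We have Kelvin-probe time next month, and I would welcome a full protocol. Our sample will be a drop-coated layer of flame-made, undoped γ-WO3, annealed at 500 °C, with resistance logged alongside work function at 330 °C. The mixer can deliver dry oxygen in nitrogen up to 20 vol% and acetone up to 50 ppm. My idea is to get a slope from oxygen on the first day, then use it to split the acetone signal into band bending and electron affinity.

Plan for the oxygen day to decide whether that split is possible. On this material, dry oxygen gives a non-monotonic relation between resistance and work function. A forced slope depends on the points included, making the calculated affinity change equally arbitrary. Molecular oxygen adsorption and slow lattice oxygen exchange are both possible causes, but the procedure is the same either way.

1. Stabilize the layer at 330 °C in dry synthetic air. Record the probe's noise and drift, and confirm the sign convention that converts contact potential into work function.

2. Set dry oxygen to 20, 15, 10, 5, 1 and 0 vol%, then climb back through the same values. Keep total flow fixed and wait for both signals to settle every time.

3. Plot ln R against φ, marking the two directions separately. This is the deciding step. Accept the series as a band-bending reference only if it is straight and retraces. If it is non-monotonic, fit none of it, however straight one portion looks.

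4. Return to dry synthetic air and record fresh, steady values of R_air and φ_air.

5. Supply 5, 10, 20, 30 and 50 ppm acetone, holding oxygen constant. If the acetone cylinder is balanced with nitrogen, make up the displaced oxygen.

6. Plot ln(R/R_air) against Δφ = φ − φ_air. Acetone in dry air is log-linear on this material. Confirm that your layer follows suit, with shifts well above the noise from step 1.

7. Fit ln(R/R_air) = Δφ/(mkT). At 603 K, kT is 0.052 eV, so with Δφ in eV, m is about 19.2 divided by the slope. Expect a value somewhat over one, which is consistent with depletion control. It is an apparent value because an affinity or bulk shift proportional to band bending would leave the line straight.

8. If oxygen was non-monotonic, drop the proposed split. Publish the unfitted oxygen points and the apparent acetone m, together with the preparation, temperature and gas conditions.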